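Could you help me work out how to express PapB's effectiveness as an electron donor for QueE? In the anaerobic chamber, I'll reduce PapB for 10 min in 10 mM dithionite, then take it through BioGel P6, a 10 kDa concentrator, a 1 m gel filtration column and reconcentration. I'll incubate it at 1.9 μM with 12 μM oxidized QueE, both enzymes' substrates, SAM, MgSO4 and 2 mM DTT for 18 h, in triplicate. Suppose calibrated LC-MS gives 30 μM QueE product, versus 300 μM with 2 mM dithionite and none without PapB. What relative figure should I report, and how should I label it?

I'll follow PapB from the moment it meets dithionite. Its clusters take up electrons, and then it spends hours being separated from the reductant. Could enough dithionite travel with it to activate QueE directly? Roughly micromolar carryover could matter, which is ten-thousandfold below the starting 10 mM. But I'd roughly expect a hundredfold removal from the P6 step, some more from the concentrator, and a thousandfold or better from the long column. Reconcentration retains protein without enriching free dithionite, and dilution into the assay lowers it again. That leaves nanomolar amounts at most, so I don't find carryover a credible explanation.

During those same hours, PapB could lose electrons to trace oxygen. That would lower the yield, so my figure describes PapB as prepared. Still, product appears with it and none appears without it, so useful activity survives, and DTT alone evidently cannot activate QueE.

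Now I picture QueE receiving an electron. It regenerates SAM and its reduced cluster during turnover, so one activation can yield many products. That explains how 1.9 μM PapB can support 30 μM product, about 16 molecules per PapB, without supplying 16 electrons. Meanwhile, QueE in the reference sits in a thousandfold higher concentration of donor, can be reactivated repeatedly, and might exhaust its substrate before 18 h. I therefore can't turn these endpoints into relative electron-transfer rates or efficiencies.

I would report 10%, labelled as "QueE product yield at 18 h with 1.9 μM prereduced PapB, relative to 2 mM dithionite." Alongside it I'd give the 30 and 300 μM values, equivalent to 2.5 and 25 turnovers per total QueE, and state that no product formed without PapB.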